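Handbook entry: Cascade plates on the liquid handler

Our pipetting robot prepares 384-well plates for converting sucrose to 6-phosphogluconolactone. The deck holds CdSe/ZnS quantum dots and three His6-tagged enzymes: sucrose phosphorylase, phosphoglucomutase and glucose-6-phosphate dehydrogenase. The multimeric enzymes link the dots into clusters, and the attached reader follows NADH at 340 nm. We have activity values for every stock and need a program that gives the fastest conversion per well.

1. Dispense buffer and dots first. Keep the enzymes in separate reservoirs, because a master mix saves time but tends to cost flux.
2. Add phosphorylase, mutase and dehydrogenase in that order, mixing gently and pausing 10 minutes after each. This matters most. Tags bind quickly and tightly, so arrival order probably sets which enzymes become neighbors. Check the deck layout, since running backward tends to be worse than premixing.
3. In other wells, deliver one third of the dots before each enzyme, with 10 minutes between additions. Expect a further gain, presumably because fresh surface captures more protein.
4. Include premixed and dot-free wells at identical enzyme concentrations, with everything in triplicate. Results differ between laboratories, so the benefit needs checking here.
5. Give all wells the same final incubation before adding sucrose, phosphate and cofactors, so the comparison is fair.
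6. Turn off the reader's shaking, which weakens the transfer of intermediates within clusters.
7. Save the fastest program, then titrate dots at fixed enzyme concentrations, because particle supply affects cluster size.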